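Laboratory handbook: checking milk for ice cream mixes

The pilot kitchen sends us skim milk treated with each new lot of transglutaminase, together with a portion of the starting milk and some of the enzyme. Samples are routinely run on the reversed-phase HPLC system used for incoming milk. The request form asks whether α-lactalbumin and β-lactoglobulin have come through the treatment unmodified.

In cross-linked milk, whey peaks can hold steady or rise despite monomer loss, probably because reaction products share their retention times.

1. Prepare several doses, including zero, with identical heating, so that only the enzyme varies.
2. Compare areas with the zero-dose sample. Increases beyond repeatability expose interference, while unchanged areas remain ambiguous.
3. Always run non-reducing SDS-PAGE, because it separates monomers from larger products. Progressively weaker whey bands mean modification.
4. Certify preservation only when sufficiently precise independent measurements support it, because HPLC alone cannot.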